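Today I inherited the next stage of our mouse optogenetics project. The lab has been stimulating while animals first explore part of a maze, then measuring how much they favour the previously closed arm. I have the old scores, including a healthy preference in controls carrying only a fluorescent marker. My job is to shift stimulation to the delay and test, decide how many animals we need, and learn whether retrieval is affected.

I am tempted to borrow the old control average, since those mice have nothing for the light to activate. But they can still see it, and now it will flash while I score them. Their preference could vanish, taking my detectable effect with it. I will pencil in 50–55%.

Distraction is only a suspected explanation, and support for the whole effect is limited, so I need my own check. After covering the hardware and habituating the animals outside the maze, I will test separate tethered marker-only groups under no light, the old schedule and the new one.

Only clear preference under the new schedule justifies continuing. From that mean I get D = f × (mean − 50), where f is the fraction I expect stimulation to abolish. I then need about 16 × SD²/D² per group for 80% power at two-sided 5%. Keeping a third of the old margin above chance means nine times as many mice.

If no margin survives, I will consider object recognition, though it asks a slightly different question. If my final controls fail to beat chance, I cannot call retrieval impaired or intact.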